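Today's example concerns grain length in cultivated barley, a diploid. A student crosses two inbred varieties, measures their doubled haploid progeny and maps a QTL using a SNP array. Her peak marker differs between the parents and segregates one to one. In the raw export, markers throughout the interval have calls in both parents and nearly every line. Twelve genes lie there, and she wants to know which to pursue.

You may remember that a marker like this can mislead us in oilseed rape. That crop has two closely related subgenomes. If a parent loses a segment from one, a probe can apparently read the counterpart in the other and pass it off as an allele. The warning is a run of neighbouring markers failing together in that parent and half its progeny.

Now, what is our student growing? Barley is diploid, so there is no second subgenome to supply that signal. Her raw calls also show no failed block to suggest a large deletion. She can read her marker as an ordinary allelic difference, and she has no reason to design a homoeologue assay.

So she goes ahead in the usual way. She uses recombinant lines to tighten the interval, sequences the remaining genes and their promoters in both parents, and looks for changes affecting protein sequence, splicing or regulation. She checks expression in developing spikes and ranks her candidates. Finally, she tests the best with mutants, since position alone cannot establish cause.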